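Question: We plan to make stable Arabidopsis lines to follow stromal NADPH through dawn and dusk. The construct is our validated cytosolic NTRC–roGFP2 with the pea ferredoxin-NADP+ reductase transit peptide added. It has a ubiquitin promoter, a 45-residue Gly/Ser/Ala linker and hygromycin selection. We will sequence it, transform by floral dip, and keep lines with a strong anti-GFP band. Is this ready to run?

Best answer: Look at what your checks cover. Sequencing verifies the address and blotting verifies manufacture, but the experiment depends on passage into another compartment. That passage has requirements of its own, and a protein that fails them can look inactive or appear to belong where it stopped.

For instance, isolated leaf cells kept dark can leave a protein of the chloroplast's internal membranes in its fluid interior. Insertion probably needs a light-generated proton gradient, and nothing need be wrong with the gene.

Your barrier is the chloroplast envelope. You could spend months breeding lines with no useful stromal signal, then underestimate the changes at dawn or blame the sensor's chemistry.

So revise the construct first. This fusion does not accumulate in chloroplasts with the 45-residue linker, however well it performs in the cytosol. It does with a 30-residue Gly/Ser/Ala linker, and its NADPH response is essentially unchanged. Why is unknown, and the exact sequence may matter as well as the length.

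Keep your transit peptide and both NTRC catalytic domains, shorten the linker to 30, and give your inactive control the same linker. Express both lengths transiently and image them against chlorophyll. Dip the plants once the shorter sensor is visibly in chloroplasts and responds to changes in NADPH supply.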